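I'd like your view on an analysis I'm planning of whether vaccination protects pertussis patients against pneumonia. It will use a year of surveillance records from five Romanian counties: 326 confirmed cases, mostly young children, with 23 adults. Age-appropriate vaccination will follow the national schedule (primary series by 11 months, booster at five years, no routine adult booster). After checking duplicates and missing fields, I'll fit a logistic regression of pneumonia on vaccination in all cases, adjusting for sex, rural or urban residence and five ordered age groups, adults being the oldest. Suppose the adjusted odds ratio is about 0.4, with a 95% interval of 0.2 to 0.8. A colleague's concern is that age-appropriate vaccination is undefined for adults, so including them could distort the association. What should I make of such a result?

I first ask what the label "age-appropriate vaccination" assumes. It was built for children, who have scheduled doses and fairly recent records. An adult could count as up to date on doses given decades ago, or as unvaccinated because records are missing, so your colleague has a point about the definition.

But how far could that move the estimate? Adults make up 7% of cases and have their own age group. If they all share one vaccination code and age is fitted as categories, they contribute almost nothing to the vaccination coefficient. If their codes vary, 23 people with probably few pneumonias still carry little weight. A single age trend gives them more leverage, but moving an odds ratio from 1 to 0.4 would take implausible influence. Coding low-risk adults as unvaccinated would, if anything, tend to weaken apparent protection.

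I also wonder about the youngest infants, who are both less vaccinated and more prone to pneumonia. Age adjustment handles much of this, although a broad infant band could leave some exaggeration. Explaining the entire association would require a strong risk gradient closely tied to vaccination within that band, with those infants dominating the estimate.

I would read the result as evidence that, among reported pertussis cases, vaccination is associated with about 60% lower odds of pneumonia, plausibly 20% to 80% lower. It is observational and applies mainly to children. I would state how adults and young infants were coded, fit age categorically and show a refit without adults, expecting it to stay near 0.4.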